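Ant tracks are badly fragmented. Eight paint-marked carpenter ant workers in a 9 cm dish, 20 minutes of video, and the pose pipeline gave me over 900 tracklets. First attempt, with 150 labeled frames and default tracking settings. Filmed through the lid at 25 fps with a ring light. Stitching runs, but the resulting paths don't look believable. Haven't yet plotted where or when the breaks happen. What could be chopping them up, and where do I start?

With 150 labeled frames, my first guess is flickering detections, possibly worsened by ring light glare on the lid. Start by plotting tracklet endpoints over an image of the dish, then watch 20 breaks with raw detections overlaid.

- Scattered breaks on isolated ants suggest an undertrained detector. Add 150 to 200 failure frames, labeling all eight ants in each.
- Breaks in a ring or fixed patches indicate glare. Use diffuse side lighting, or remove the lid and coat the walls with Fluon.
- Breaks at the rim suggest climbing or reflections. Label those poses, including ants upside down on the lid.
- Breaks during encounters point to assembly or identity errors. Label each color consistently and train identity prediction (identity: true in DeepLabCut). If points still vanish during contact, try a single-animal DeepLabCut project with separate body parts for each color, such as red_head and blue_head, which skips assembly and stitching. It may not cope with eight ants, so check held-out encounters for misplaced and swapped points.
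- Breaks during runs mean blur or overly strict linking. For blur, shorten exposure to about 2 ms. If detections look good, try max_age around 10 to 25 frames and iou_threshold around 0.2 to 0.3, or your pipeline's equivalents.

Tune on a two-minute clip, then stitch with the track count fixed at eight and check the paint marks after encounters. Your current count is roughly one break per ant every ten seconds, which is a workable first pass. If it stays messy and you only need paths, try TRex or idtracker.ai, or anTraX, which was built for color-marked ants.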